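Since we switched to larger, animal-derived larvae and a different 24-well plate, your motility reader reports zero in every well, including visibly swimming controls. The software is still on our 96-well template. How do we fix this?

The 96-well template is almost certainly the cause, because the reader is looking for movement in positions that no longer match your wells. Save a copy of your protocol, select the 24-well format, and check the well spacing and diameter against the plate manufacturer's drawing. Seat the plate with A1 correctly oriented, using the appropriate adapter, then redo any alignment or background calibration. If there is a preview, confirm that each detection region covers its well.

Test this with a few wells of swimming larvae, one of heat-killed larvae and one of medium alone. Only the live wells should read clearly above background.

If you still get zeros on a camera-based reader, raise or disable the maximum object size, since larger larvae may be rejected as debris. Then adjust the focus and detection threshold, and clear any condensation from the lid. On an infrared beam model, confirm that the hardware supports 24-well plates and that the larvae cross the beams.

Putting a few new larvae in the old 96-well plate with the old template is a quick way to separate these problems. A signal points to the new plate setup, while zero suggests detection settings or a reader fault, so send support your settings and an exported run. Meanwhile, record 30-second videos of each well, and treat the zero readings as invalid.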